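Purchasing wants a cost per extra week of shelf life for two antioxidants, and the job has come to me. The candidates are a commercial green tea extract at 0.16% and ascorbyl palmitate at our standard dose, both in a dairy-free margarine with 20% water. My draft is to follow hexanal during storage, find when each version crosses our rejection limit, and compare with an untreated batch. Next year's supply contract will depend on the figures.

My denominator is weeks gained, so I need to be clear about what buys those weeks. It is tempting to treat the tea powder as catechins, which would leave the water near neutral. But a commercial green tea extract at around this dose sends the water in milk-free margarine from nearly pH 8 to just over 4. With a powder like that, my draft would price an antioxidant and an acidification as one item.

I can't correct for that on paper. Catechins are more stable in acid, iron and copper are generally more soluble, and the part acidity plays in the extract's performance remains unsettled. Acid is cheap, so purchasing needs the two effects separately.

First I'll read the specification. The drop is established for one product, and I need the number for the lot on offer. Our dose is 1.6 g per kilogram, in 0.2 L of water, so I'll dissolve 8 g/L in factory water and measure pH next to factory water alone. It has to be our water, because its alkalinity governs the shift. I can build on that value without learning whether the supplier adds acid.

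Next comes the change that matters most. Besides the tea batch and the untreated one, I'll make an antioxidant-free batch adjusted to the tea's pH, and I'll bring the ascorbyl palmitate batch to that pH as well.

For the finished products, I'll fill a 0.25 L beaker with each, give them all two hours at 80 °C, and draw off the water by pipette. Once it reaches room temperature, I'll read it on a glass electrode calibrated at pH 4.01 and 7.

The gap between the two antioxidant-free batches gets its own line as the effect of pH adjustment. For each candidate, I'll divide cost per tonne of margarine by weeks gained over the adjusted batch, and recommend the one that buys an extra week more cheaply.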